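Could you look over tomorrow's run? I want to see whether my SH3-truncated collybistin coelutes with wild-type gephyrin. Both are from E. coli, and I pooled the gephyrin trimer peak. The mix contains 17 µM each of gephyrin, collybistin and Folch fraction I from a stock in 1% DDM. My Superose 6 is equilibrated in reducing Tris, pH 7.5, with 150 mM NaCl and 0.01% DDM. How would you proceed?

I would run it as planned. Trimers fail to form a column-stable complex with SH3-truncated collybistin when they are mixed without lipid. Your Folch fraction already supplies the brain lipids they need, so your pool is suitable.

Leave the mixture on ice for half an hour, spin it, and inject the supernatant. Run each protein separately with the same micelles as your references, then put the fractions on a gel. A larger void peak containing both proteins, beyond what the references account for, supports complex formation, although it won't tell you the stoichiometry.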